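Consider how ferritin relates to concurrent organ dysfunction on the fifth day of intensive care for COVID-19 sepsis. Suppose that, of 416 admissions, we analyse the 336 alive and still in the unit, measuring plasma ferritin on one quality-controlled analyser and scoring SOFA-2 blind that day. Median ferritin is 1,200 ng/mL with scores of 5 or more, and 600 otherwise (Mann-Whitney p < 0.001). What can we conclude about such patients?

I want to know what separates these two groups besides their organ dysfunction. Both were sampled on the same day of intensive care and measured on one analyser, and the scoring was blind. A proportional calibration error would multiply both medians equally, leaving their ratio and the ranks unchanged.

Would every measurement error cancel that way? Sicker patients may have more bilirubin, haemolysis or fluid loading. To explain the result, though, interference would have to roughly double the readings across much of the severe group, which is far beyond what I would expect of a routine ferritin immunoassay. Haemodilution or under-reading of extreme concentrations would tend to narrow the gap. Liver injury and inflammation could raise ferritin substantially, but that is real ferritin, and those would be explanations for the association rather than errors in it.

Then I consider the 80 patients who died or left. They probably include both the sickest and the least sick, and I can't assume that those losses balance. That would matter if I were describing all admissions or predicting outcome from arrival. Here the question concerns patients alive and in the unit on day 5, and the 336 are exactly that population, so their selection sets the scope of the finding without undermining it.

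I conclude that, among patients with COVID-19 sepsis still in intensive care on day 5, higher ferritin is associated with greater concurrent organ dysfunction. The median is about twice as high in those scoring at least 5, at 1,200 against 600 ng/mL, and chance is an implausible explanation. This comparison does not tell me whether ferritin causes injury, predicts later outcomes, adds to other markers or classifies individuals well, but the association stands.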